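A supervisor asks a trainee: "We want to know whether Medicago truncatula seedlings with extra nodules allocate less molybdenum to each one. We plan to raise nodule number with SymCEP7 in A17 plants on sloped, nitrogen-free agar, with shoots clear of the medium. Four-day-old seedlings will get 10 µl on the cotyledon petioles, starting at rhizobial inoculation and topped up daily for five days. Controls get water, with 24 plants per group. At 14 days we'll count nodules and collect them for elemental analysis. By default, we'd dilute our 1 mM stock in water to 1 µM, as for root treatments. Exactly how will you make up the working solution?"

We need the treatment to produce extra nodules, or we have no molybdenum comparison to make. Water should be an adequate vehicle, since CEP peptides are small and soluble, and it matches our controls. Daily dosing limits the effect of degradation, and keeping the shoots off the agar limits runoff to the roots. A 10 µl drop at 1 µM holds only 10 pmol, so its nitrogen content is negligible.

The harder question is whether a root dose suits the shoot. CEPs promote nodulation through the receptor CRA2 acting in the shoot. Peptide given to roots must enter the xylem and travel upward, so only a small fraction arrives. On the cotyledon petioles, we place it close to the responsive vasculature, and 1 µM could represent a far larger effective dose. From memory, shoot-applied SymCEP7 promotes nodulation in the picomolar to nanomolar range, orders of magnitude below root treatments, and our choice of dose rests on that recollection.

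If the response simply plateaus, the excess would only waste peptide. But peptide responses can decline at high doses through desensitization or feedback, and we would be dosing repeatedly. We cannot be sure that happens here, yet we have little to gain from a thousandfold excess and could lose the increase in nodule number. Going lower makes adsorption to plastic more important, which we can limit with low-binding tubes and fresh dilutions.

Overshooting the effective range seems the greater risk, so we will use 1 nM. Each day, we will add 2 µl of the 1 mM stock to 1,998 µl of sterile water and mix to give 1 µM, then add 2 µl of that to another 1,998 µl. That comfortably covers the 240 µl needed for 24 plants, and controls get 10 µl of the same water.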